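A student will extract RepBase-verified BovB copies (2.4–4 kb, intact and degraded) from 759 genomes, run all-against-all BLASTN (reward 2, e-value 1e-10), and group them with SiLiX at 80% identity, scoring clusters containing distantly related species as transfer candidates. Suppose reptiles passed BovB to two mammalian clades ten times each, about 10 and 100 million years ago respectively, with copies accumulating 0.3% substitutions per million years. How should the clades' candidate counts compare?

Let's start with ten real transfers into each clade and ask what each step lets us see. After a transfer, the reptile and mammal copies both accumulate changes, so they separate at about 0.6% per million years.

For the recent transfers, we get 0.06 substitutions per site, or about 94% identity. For the ancient ones, we get 0.6. Allowing for repeated hits at the same site, that leaves roughly 59% identity. Even if we froze the reptile sequence, we would have only about 75%.

Now we apply SiLiX. Its 80% threshold is meant to group related copies, but it also acts as an age limit. It corresponds to about 0.23 substitutions per site, or roughly 40 million years at our rate. Recent copies join their reptile relatives comfortably, while ancient ones fall into separate clusters and are never scored. BLASTN may still find these long, diverged matches, but a good e-value does not get them past the identity filter. Old copies are also more likely to have fragmented below 2.4 kb, adding to the loss.

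Could single linkage rescue them through intermediates? We would need an unbroken chain of matches above 80%, and present-day copies have all been ageing, including the degraded ones. Unusually conserved active lineages could supply an occasional bridge, but we should not expect that at the stated rate. Chaining is more likely to merge recent transfers from similar donors into one cluster.

So we expect up to about ten candidates for the recent clade, fewer if events merge, and about zero for the ancient clade, despite equal numbers of transfers. The student should treat the counts as detectable recent transfers. To reach the older ones, we would reconstruct subfamily consensuses, align their reverse transcriptase proteins, and compare that tree with the species tree.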